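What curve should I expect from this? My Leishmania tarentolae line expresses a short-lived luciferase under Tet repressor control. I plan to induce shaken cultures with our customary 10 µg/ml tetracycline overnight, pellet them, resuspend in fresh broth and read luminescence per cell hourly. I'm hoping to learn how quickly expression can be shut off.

A stable reporter would mask shutoff, but yours turns over quickly.

My concern is that you are timing an "off" response after a generous "on" signal. If a signal starts far above what is needed, its remnants can go on acting after a change of medium. Tetracycline in your pellet could keep transcription going, giving a plateau or shallow decline that you would mistake for a sluggish switch. I can't say how large that effect would be in Leishmania.

For reversible VSG RNAi in bloodstream Trypanosoma brucei, the approach is to use the least doxycycline that works fully, about 300 pg/ml. Despite its potency, this washes out well enough for recovery, and it is reportedly steadier than tetracycline at the 2 ng/ml required.

Borrow the method, as your dose may differ. Run threefold doxycycline steps from 0.03 ng/ml upwards, pick the lowest that reliably gives full luminescence, and add a 20 ml wash. Compare its decay with your original protocol's. If residue matters, the low-dose curve should fall sooner.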